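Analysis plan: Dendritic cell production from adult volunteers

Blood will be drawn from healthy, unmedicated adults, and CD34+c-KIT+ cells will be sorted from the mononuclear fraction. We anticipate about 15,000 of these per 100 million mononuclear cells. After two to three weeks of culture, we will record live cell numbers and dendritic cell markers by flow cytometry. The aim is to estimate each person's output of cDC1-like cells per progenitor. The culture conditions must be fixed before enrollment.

These counts arise from growth followed by differentiation, so poor support can masquerade as poor donor potential. Non-mobilized progenitors may stall in cytokines alone and struggle on OP9-only feeders. We will therefore seed 1,000 per well immediately onto 3,000 irradiated feeders, three parts human marrow mesenchymal stromal cells to one part OP9-hDLL1, with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. This should give approximately 100-fold expansion, tenfold above OP9/OP9-hDLL1, and proportionally more cDC1-like cells. Output will be gated cells divided by progenitors seeded. Because findings vary among laboratories, we will first test both stromata side by side.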